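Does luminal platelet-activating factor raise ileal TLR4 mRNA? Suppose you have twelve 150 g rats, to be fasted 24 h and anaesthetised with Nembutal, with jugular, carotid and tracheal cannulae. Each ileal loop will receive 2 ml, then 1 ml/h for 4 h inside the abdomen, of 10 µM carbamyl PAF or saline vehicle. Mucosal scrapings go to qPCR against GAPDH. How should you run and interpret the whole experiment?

Let's start with what both groups experience. Fasting, anaesthesia, surgery and four hours of perfusion could all shift TLR4, but the saline rats receive them too, so they cannot by themselves create a treatment difference. To hide one, handling would have to push expression close to its ceiling. That is unlikely in a gently prepared loop with an intact blood supply and free outflow.

Next we work out the dose. Six millilitres at 10 µM is 60 nmol, roughly 30 µg or 200 µg/kg. A few µg/kg of intravenous PAF can lower blood pressure, so could absorbed drug act through gut ischaemia? Carbamyl PAF resists breakdown, but it is less potent, arrives over hours across an epithelium, and partly leaves in the effluent. Sustained shock seems unlikely, and the carotid line lets us check directly.

We should also ask whether the scrapings will contain different cells after treatment. Recruited leukocytes or lost villus tips could raise TLR4 relative to GAPDH without inducing it in any cell. Producing a severalfold change that way should take visible infiltration or damage, so we keep a piece of each loop for histology.

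We therefore run six rats per group, with matched loop length, position and vehicle, warmed perfusate and an open outlet. We maintain body temperature and anaesthesia, record arterial pressure, and at four hours promptly scrape and freeze the mucosa. After checking that GAPDH is steady per unit of RNA, we compare ΔCt values by rat and report the fold change over saline. A rise is the likelier outcome, although only the experiment can establish it. With comparable pressures and preserved mucosa, we would read it as luminal carbamyl PAF raising ileal mucosal TLR4 mRNA, leaving the responding cell type and any protein change for further work.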